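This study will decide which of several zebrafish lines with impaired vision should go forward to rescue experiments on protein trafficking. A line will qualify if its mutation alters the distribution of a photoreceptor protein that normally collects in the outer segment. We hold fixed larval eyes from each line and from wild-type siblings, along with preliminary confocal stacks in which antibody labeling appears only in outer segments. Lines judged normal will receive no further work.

Lines would usually be ranked using conjugated secondaries, which can miss cell-body protein even in wild type and so discard real trafficking mutants. We will instead score cell bodies using biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, developed identically and short of plateau. No line will be dropped until wild-type cell-body signal clearly exceeds no-primary and target-deficient controls. Scores will be relative, because amplification is nonlinear. Parallel conjugated stains will assess outer segments and show whether amplification, which is unproven for this target, adds information.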